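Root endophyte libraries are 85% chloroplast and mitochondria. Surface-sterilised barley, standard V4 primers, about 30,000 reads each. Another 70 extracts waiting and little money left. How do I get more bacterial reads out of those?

On a tight budget, I'd switch to 799F/1193R (V5-V7). These primers largely exclude chloroplasts, and the plant mitochondrial product is about 800 bp against roughly 400 bp for bacteria, before adapters. Pool your indexed libraries by the intensity of the bacterial band, run the pool on a 2% gel and cut out that band. Most reads should then be bacterial, for the price of two tailed primers and a gel extraction.

The catch is that you can't merge the ASVs with your V4 data. If both batches belong to one experiment, either reamplify the earlier extracts too, or keep V4 and add PNA clamps:

- Use both the plastid and mitochondrial clamps (pPNA and mPNA), checking first that they match your dominant host ASVs. Expect several hundred dollars each, so ask neighbouring plant labs for aliquots.
- Start at 0.5 µM each and also try 1 µM, adding 10 seconds at 78°C between denaturation and primer annealing in every cycle.
- Warm the stocks to about 60°C and vortex before use, because PNAs aggregate.
- Check your existing bacterial ASVs for clamp matches, since pPNA can suppress some Proteobacteria.

Either way, pilot four to six extracts you have already sequenced, plus a blank, ideally in spare space on someone else's run. That shows both the gain and any taxa lost before you commit all 70. Keep to about 25 to 30 cycles and sequence extraction blanks, because reagent contaminants become more visible once the host is suppressed. If 799F/1193R gives a strong upper band and a faint lower one, bacterial load is probably low, so pool triplicate PCRs before adding cycles.

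Also get a quote for simply sequencing deeper. You already have about 4,500 bacterial reads per sample, which is often enough to compare the dominant endophytes. If rarefaction curves level off after removing host reads, even in your worst samples, you can reasonably run the rest unchanged.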